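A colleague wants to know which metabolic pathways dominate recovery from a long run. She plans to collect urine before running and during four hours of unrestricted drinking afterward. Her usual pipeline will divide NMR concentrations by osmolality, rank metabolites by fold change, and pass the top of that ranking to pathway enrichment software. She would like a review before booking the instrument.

The pathways will inherit any errors in the ranking. Division turns a dilution-independent reading into a fivefold increase when osmolality drops fivefold, pushing an unchanged signal up her list. She should first test quantification in serially diluted pooled urine with water blanks, then graph raw concentrations against osmolality on logarithmic axes. Excluding broadly unreliable metabolites, and those with a narrow range unrelated to osmolality, may clean up the ranking. Flat metabolites that dilute normally deserve individual review, as a true increase can balance dilution. Enrichment should wait until this screening is done.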